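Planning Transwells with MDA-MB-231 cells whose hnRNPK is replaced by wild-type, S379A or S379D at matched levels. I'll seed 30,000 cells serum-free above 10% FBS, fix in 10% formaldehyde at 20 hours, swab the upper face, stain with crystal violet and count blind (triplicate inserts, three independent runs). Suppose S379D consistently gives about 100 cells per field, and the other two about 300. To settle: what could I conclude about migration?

Let's start with what a Transwell relies on. It suits cells that squeeze through pores toward an attractant and stay attached underneath, so that a stained count represents arrivals. MDA-MB-231 cells fit well: they are adherent, move individually, respond to serum and readily cross the usual 8 μm pores.

We also need cell number to change little during the assay, and hnRNPK can influence growth. Could the S379D cells simply multiply more slowly? These cells double in roughly 25 to 35 hours in full medium. Even if the other two lines kept that pace and S379D stopped dividing entirely, 20 hours would give us only about a 1.5- to 1.7-fold gap. Starting serum-free should shrink that further. A threefold gap would require doubling about every 13 hours against no division at all, so growth cannot reasonably explain it.

What about S379D cells dying or failing to attach? We would need to lose about two thirds of them, or around half with an extreme growth difference added. That is unlikely in a line we can maintain normally, and it would be conspicuous on an unswabbed insert.

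So we can conclude that S379D reduces serum-directed Transwell migration to roughly a third of wild-type, while S379A has no detectable effect. Serine 379 phosphorylation is therefore not required for migration under these conditions. The result is consistent with phosphorylation there restraining migration, although aspartate only approximates a phosphate, and these counts do not separate slower movement from poorer direction sensing.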